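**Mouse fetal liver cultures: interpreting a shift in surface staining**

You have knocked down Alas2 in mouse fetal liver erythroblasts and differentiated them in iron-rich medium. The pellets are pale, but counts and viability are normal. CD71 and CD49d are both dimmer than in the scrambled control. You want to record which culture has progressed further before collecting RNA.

Score blinded May-Grünwald-Giemsa cytospins by nuclear condensation and cell size before ranking the cultures. Heme-deficient, iron-loaded erythroblasts can lose both markers while remaining immature, so CD49d cannot independently confirm CD71. Let morphology decide the direction. Then differentiate with 1 mM 5-aminolevulinic acid and rescore: restored heme and more mature forms support a heme-dependent delay. For RNA, skip marker sorting and collect controls earlier, when they look no more mature than the knockdown. Evidence for this reversal comes from one human cell line, so check your mouse profiles against the slides.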